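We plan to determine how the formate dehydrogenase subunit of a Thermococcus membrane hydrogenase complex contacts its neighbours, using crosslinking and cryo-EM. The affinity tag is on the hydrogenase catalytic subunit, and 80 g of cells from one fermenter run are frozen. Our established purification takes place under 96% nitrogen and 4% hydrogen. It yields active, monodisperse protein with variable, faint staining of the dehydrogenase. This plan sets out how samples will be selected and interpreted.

The chamber gas contains a substrate of this enzyme, so it may hold the complex in a reduced state throughout purification. E. coli formate hydrogenlyase purified under hydrogen remains active but loses essentially all its FdhF, while air preserves some binding at the expense of the [NiFe] site. That evidence covers one enzyme in one laboratory, and the mechanism is unproven. We will therefore test our own complex before choosing.

1. We will divide 20 g of cells equally, processing one half in the chamber and the other in air from lysis onward. This comparison takes priority over any other optimisation.
2. Lysis, buffers, detergent, temperature and timing will be matched so that they cannot explain a difference. We will use HEPES, because Tris interferes with amine-reactive crosslinkers.
3. Each half will undergo membrane extraction, affinity capture and gel filtration. We will run gels across the peaks to find fractions that include the membrane subunits.
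4. Dehydrogenase will count as retained only if it co-elutes with the complex and mass spectrometry confirms its identity.
5. For each half, we will calculate R as the dehydrogenase band intensity divided by the tagged-subunit intensity, within the stain's linear range. This corrects for unequal recovery.
6. We will record hydrogenase activity separately. Neither activity nor peak symmetry will decide the choice, because both can be excellent without the dehydrogenase.
7. If air gives a clearly higher R, we will use air through crosslinking and grid preparation, after checking that the yield justifies committing the remaining cells. If the chamber does as well or better, we will stay there. If both are poor, we will postpone scaling up.

Contacts obtained in air will be labelled accordingly, with caution near metal sites and the membrane junction. Activity and active-site questions will use anaerobic material. This design cannot show whether an anaerobic atmosphere without hydrogen would preserve both activity and binding, which would need a third portion.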